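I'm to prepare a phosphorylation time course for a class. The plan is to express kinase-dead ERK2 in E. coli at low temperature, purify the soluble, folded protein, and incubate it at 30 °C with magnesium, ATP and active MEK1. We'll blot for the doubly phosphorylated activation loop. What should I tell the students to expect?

A kinase made in the cold and expected to acquire phosphate later gives me pause. If a protein must modify itself in a set order while folding, chilling may deny it the first step and so rule out the second. Something like that probably keeps cold-expressed DYRK1A from gaining p-Ser97 unless it carries Y319E or Y319D.

That explanation needs a step which the protein must perform on itself. Here there isn't one. MEK1 arrives already active and phosphorylates both the tyrosine and the threonine on folded ERK2, which needs no activity of its own.

I'll tell them to expect a blank starting lane and a band that strengthens with time. We'll use the protein as planned, with a total-ERK2 blot for loading.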